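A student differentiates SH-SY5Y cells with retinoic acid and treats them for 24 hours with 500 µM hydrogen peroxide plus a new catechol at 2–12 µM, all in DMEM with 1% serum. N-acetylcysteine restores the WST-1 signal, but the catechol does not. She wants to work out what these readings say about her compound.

Each reading reflects compound, injury and medium together. A flat response therefore fits either inactivity or protection hidden by DMEM. N-acetylcysteine rescues in both DMEM and Neurobasal, so it cannot distinguish these explanations.

It follows that she must vary the medium. Move parallel cultures into serum-free Neurobasal-A with 0.4% antioxidant-free B27 one day ahead, titrate peroxide to matched injury, and add catechol and peroxide simultaneously. Then test whether rescue differs between media. Because evidence for this masking is limited, check it with 5 µM carnosic acid, whose protection is medium-sensitive.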